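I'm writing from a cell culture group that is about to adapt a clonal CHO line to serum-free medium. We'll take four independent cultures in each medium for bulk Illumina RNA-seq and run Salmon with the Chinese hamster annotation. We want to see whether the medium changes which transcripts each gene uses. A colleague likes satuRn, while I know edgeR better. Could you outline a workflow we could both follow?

Make edgeR the main analysis, and prepare a different table for your colleague. Reads that could belong to several isoforms add variance to transcript counts, and the correction doesn't suit every test.

Set `--numGibbsSamples 100` in Salmon and read the output with catchSalmon. For edgeR, use `catch$counts / catch$annotation$Overdispersion`, filter and normalize, then call glmQLFit and diffSplice. You need at least edgeR 4.6.0 and limma 3.64.0. This route ranks switches best and holds the false discovery rate (FDR) in mouse simulations, though the part played by division is unclear.

Give satuRn the raw estimates, as dividing worsens its rankings. With four cultures per medium, expect few or no hits from its empirical P-values, and don't read that as an absence of switching. Division does control DEXSeq's gene-level FDR, but it scarcely helps DRIMSeq.

A clonal line should behave similarly, but experience differs among labs. Simulate several sets of hamster reads with planted switches, unchanged genes, and your replication and variability. Quantify them and try both tools on both inputs. Go with edgeR on divided counts unless its FDR is excessive or another option controls FDR with clearly more power.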